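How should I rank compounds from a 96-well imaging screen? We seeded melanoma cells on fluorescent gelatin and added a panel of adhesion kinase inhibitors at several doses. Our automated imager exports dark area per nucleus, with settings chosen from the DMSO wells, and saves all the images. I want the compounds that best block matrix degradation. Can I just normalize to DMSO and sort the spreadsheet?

Check the raw images for every compound and dose before sorting. Changing adhesion can make cells tear gelatin that survives in DMSO wells. Your imager reads tears as digestion, so a good inhibitor could look inactive or stimulatory. With treatments concealed, mark sharp-sided gaps and their bright, rumpled borders. Score these separately, exclude them from background fitting and thresholding, and recalculate area per nucleus using only what remains. Leave inseparable wells unranked. Because this visual distinction is unproven, retest questionable wells with GM6001, which should stop most digestion without preventing tears.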